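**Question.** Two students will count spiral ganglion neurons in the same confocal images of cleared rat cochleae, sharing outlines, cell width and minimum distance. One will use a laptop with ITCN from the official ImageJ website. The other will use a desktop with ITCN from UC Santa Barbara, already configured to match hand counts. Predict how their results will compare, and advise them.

**Model answer.** The software has one name but two sources. Separate releases can differ in acceptance criteria that the user never sees, so copying the visible parameters need not reproduce an analysis.

Here the unshared criterion is the detection threshold, reportedly fixed at 0.0 in the ImageJ website version. In guinea pigs this yields about 1.6 times the manual count, probably through acceptance of weak peaks. The laptop should therefore be suspected of exaggerating the rat population, by an unknown amount.

Both students should use the Santa Barbara version, starting at threshold 0.1, and verify it against blind manual counts of identical areas in every turn. Existing guinea pig counts at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate. For rats, they must calculate that multiplier afresh, as manual total divided by automated total.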